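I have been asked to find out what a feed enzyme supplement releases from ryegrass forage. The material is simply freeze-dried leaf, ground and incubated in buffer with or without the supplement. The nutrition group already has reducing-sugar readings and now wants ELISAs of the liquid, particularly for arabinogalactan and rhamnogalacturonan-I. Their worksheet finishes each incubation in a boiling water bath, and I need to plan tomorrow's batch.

I should finish these incubations on ice, then centrifuge and filter them cold and freeze the liquid at −80 °C. With raw leaf, a few minutes of boiling could erase much of the two signals the group cares about, probably by precipitating proteins that carry those glycans. Boiling every tube alike would merely conceal that. Since the evidence is limited and ryegrass may behave differently, I will prepare replicate supplement-free controls both heated and unheated. The water bath is acceptable only for antibodies whose readings match within replicate scatter.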